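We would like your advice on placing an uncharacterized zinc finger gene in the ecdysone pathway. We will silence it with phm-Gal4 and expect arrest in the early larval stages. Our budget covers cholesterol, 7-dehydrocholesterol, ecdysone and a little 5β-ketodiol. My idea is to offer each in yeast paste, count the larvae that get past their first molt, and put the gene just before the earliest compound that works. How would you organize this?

The usual approach takes the earliest compound that permits a molt as marking the block, but that can wrongly point to cholesterol supply. With broad pathway weakening, both of your early sterols yield mostly small second instars, probably thanks to residual activity, and some larvae get that far on vehicle.

Instead, run all four compounds and vehicle on replicate plates, recording size and stage on day 5. Judge each precursor against ecdysone by its third-instar fraction. Include npc1a RNAi as a cholesterol control, and fix any failure of that control or of ecdysone first.

Normal development on cholesterol suggests supply, so follow those plates onward. A jump from poor to efficient rescue suggests a limiting step between two compounds, as with mld. Gradual improvement suggests broad weakening, as with vvl, but calls for matched doses and ring gland enzyme transcripts before you claim it. Since your gene is new, treat these patterns as leads to check.

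Base your placement on the third-instar results, and assign no position from small second instars.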